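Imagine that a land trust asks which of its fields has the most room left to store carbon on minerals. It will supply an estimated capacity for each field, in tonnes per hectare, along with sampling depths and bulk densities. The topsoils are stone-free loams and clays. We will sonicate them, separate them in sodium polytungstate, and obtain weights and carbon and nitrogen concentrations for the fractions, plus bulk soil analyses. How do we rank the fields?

Room left is capacity minus what the minerals already hold, so any carbon we lose at the bench turns up as spare capacity. And the customary cleaning of the heavy fraction does lose carbon. Three water washes remove about a tenth of total soil organic carbon. A field holding 60 tonnes per hectare would appear to have about six tonnes of room that doesn't exist. Nor can you just add a tenth back, because the loss runs from almost nothing to a fifth, depending on the soil. That can reorder your fields.

Here is what you do. First, analyse the reagent powder for carbon and nitrogen, and ask the operator whether the analyser tolerates the salt. Stay with one liquid for every field.

Second, record the dry soil mass, run the separation and draw off the liquid. Add no rinse water. Dry, weigh and homogenise the heavy fraction, salt and all. If there are carbonates, remove them by acid fumigation in a fume hood.

Third, multiply its carbon concentration by its mass and divide by the starting soil mass. Both measurements must include the salt, because that is what makes the dilution cancel.

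Fourth, add the light pools and compare the total with bulk carbon. Expect recovery to be somewhat incomplete even now, and report it beside each result.

Fifth, convert to a stock. Grams of mineral-associated carbon per kilogram of soil, times bulk density in grams per cubic centimetre, times depth in centimetres, times 0.1, gives tonnes per hectare. Subtract that from capacity.

Should the trust want nitrogen stocks too, check that recovery separately, however clean the reagent. Skipping washes doesn't repair a nitrogen budget, and some polytungstate contains enough nitrogen to push recovery far past 100%.

For the question they asked, rank the fields by capacity minus the stock measured on unwashed fractions.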